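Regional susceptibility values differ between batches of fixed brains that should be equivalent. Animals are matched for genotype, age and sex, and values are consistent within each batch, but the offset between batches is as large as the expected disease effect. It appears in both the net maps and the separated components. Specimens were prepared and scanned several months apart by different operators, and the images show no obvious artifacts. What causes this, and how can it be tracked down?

The likeliest cause is specimen preparation, since fixation and washing alter both susceptibility and relaxation.

1. Compare fixation time, PBS washing and perfusion quality. Dark vessels suggest retained blood. Standardize the protocol and rewash both batches identically.
2. Check sample temperature, which affects paramagnetism and relaxation, and equilibrate before scanning.
3. Match orientation to B0 and acquisition settings, especially if white matter differs most. If voxel sizes differ, crop k-space to match, since in amyloid-bearing mouse cortex coarser voxels can shift net values and both DECOMPOSE components in the paramagnetic direction.
4. Reprocess everything identically with an internal reference, since mounting media vary. A uniform net offset suggests referencing.

After reprocessing, rescan three brains per batch in one session, before any rewashing. An offset that vanishes implicates scanning, while one that persists implicates the tissue. If washing doesn't remove it, include batch as a covariate, which works only if each batch contains both disease and control animals.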